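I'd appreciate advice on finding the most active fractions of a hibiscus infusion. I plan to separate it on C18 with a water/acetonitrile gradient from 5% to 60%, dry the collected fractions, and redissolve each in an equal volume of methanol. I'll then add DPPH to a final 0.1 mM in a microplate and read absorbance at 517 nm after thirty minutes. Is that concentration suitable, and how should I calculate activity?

Your concentration is a normal choice for this assay. Water-rich, unbuffered gradients cause trouble when DPPH itself is injected onto C18, where the run can convert it to DPPH-H and mimic scavenging. You add DPPH in the plate, after the fractions have been collected and dried. It never travels through the column, so the millimolar concentrations tried for injected mixtures have no bearing on your work.

Prepare the reagent fresh and set up each fraction in triplicate. Include control wells with DPPH and methanol, keeping the final volume and solvent the same. Because hibiscus pigments absorb near 517 nm, also give every fraction a blank with methanol in place of DPPH. Cover the plate and incubate it in the dark.

After subtracting the solvent background, calculate percent inhibition as 100 × [1 − (sample absorbance − fraction blank)/control absorbance]. If several fractions exhaust the reagent, dilute them equally and read them again. Go ahead at 0.1 mM and rank the fractions by their inhibition at a common dilution.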